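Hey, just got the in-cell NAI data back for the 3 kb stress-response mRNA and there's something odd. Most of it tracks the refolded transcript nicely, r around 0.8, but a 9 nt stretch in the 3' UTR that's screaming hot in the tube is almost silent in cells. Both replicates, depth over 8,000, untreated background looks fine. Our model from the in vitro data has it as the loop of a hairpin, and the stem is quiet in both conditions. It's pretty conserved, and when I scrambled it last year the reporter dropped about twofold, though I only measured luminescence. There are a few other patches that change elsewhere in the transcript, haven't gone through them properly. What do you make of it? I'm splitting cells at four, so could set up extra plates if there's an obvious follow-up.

My best bet is a protein bound to that loop in cells. A conserved loop that goes silent and matters in a reporter fits well. Next would be pairing with a miRNA or another part of the transcript, through the loop alone or with the quiet stem also taking different partners in cells.

At four, set up plates for NAI on gently extracted, deproteinized RNA, without heating or refolding, alongside an in-cell repeat and DMSO controls, all in duplicate. If the loop turns hot after extraction, that points to a bound factor, including Argonaute with a miRNA, or a pairing that needs protein. If it stays quiet, suspect alternative pairing. Targeted amplicons will keep this cheap.

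Add plates for the wild-type and scrambled reporters too, and measure mRNA by RT-qPCR alongside luminescence. A matching twofold RNA drop suggests stability or processing, while unchanged RNA points to translation. Check that the scramble still predicts the same hairpin.

Meanwhile, run deltaSHAPE on the other patches. A newly protected stretch complementary to the loop would be your candidate pairing partner, testable with compensatory mutations. Your in vitro reactivities penalize any pairing of that loop, so fold the full transcript once with the in-cell data and once without probing data, both with no distance limit. Also check the loop against CLIP data, protein motifs and seeds of expressed miRNAs.

If it looks like a protein but no candidate emerges, do a hairpin pulldown with mass spectrometry, using the scrambled loop as the control. Freeze a spare pellet for that.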